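A pigment cell in skin receives the hormone αMSH from its neighbours. Cultured alone, it loses that supply, so an extract that amplifies the hormone's signal can leave pigmentation genes unmoved. A hormone dose too small to act alone can reveal the activity.

Similarly, engineered mammary cells can form colonies in agar with or without the tumour suppressor p53 when growth supplements are constant. Briefly withholding these separates the lines, possibly by engaging p53. Both assays can omit the circumstance in which the factor matters.

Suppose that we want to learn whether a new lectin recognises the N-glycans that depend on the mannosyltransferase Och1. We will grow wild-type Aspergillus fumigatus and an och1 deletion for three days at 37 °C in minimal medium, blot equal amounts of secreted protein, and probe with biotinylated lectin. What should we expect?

One simplified culture may never call on a pathway, leaving nothing for a deletion to remove. Like hormone-free culture or constant supplements, minimal medium conceals a difference: the wild type makes no detectable Och1-dependent glycans there, probably through insufficient expression. Expect matching lanes even with a good lectin.

The remedy here is richer medium, which analogy could not predict: these glycans appear in Sabouraud broth. Grow both strains in both media, using one broth batch and an uninoculated blank. Include a strain expressing och1 constitutively, which makes them even in minimal medium, and confirm them by glycan profiling before judging the lectin.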